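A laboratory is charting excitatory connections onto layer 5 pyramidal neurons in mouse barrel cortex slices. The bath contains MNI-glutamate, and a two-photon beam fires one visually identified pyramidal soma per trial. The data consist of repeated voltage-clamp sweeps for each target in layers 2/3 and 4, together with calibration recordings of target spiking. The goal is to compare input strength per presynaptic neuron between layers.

Most people would average the evoked EPSCs for each target and compare layers. To see whether that works, consider how a response is produced.

Let target i fire once with probability pᵢ and deliver a mean current wᵢ per spike, counting synaptic failures. After subtracting spontaneous activity, the expected response is R = Σpᵢwᵢ, summed over the stimulated cells.

With a broad one-photon flash, that sum covers many neurons, and parvalbumin interneurons are excited alongside them. These fire earlier and can lower pᵢ by different amounts in different layers. That is when briefly silencing them with halorhodopsin is worthwhile.

Here, the two-photon beam drives a single pyramidal soma. No surrounding population of interneurons is driven to fire ahead of it, and the sum reduces to R = pw. Therefore w = R/p, with p taken from the spike calibration.

Proceed with the ordinary analysis. Average the responses at monosynaptic latency, subtract the spontaneous contribution, and divide by spike probability. Report each layer's connected fraction and mean connection amplitude. No interneuron silencing is needed.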